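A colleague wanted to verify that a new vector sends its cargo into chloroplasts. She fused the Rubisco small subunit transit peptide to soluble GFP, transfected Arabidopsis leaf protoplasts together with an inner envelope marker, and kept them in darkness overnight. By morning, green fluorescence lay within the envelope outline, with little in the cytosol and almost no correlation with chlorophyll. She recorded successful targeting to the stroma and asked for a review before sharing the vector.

Her conclusion is sound. A night without light becomes a concern when an imported membrane protein must travel onward to the thylakoids. That later step can stall, leaving a misleading stromal signal. Her cargo is soluble GFP behind a stromal transit peptide, so its journey ends with import, and import continues in darkness. The standard incubation suits her question, and an illuminated repeat is unnecessary.

The rest of the review is routine. Little cytosolic fluorescence indicates efficient targeting. A chlorophyll correlation near zero is expected for a stromal protein, since chlorophyll marks the thylakoids. That number could not exclude the envelope by itself, but she included the appropriate marker, and the GFP occupies the space within its outline.

For the vector record, she should save representative images of the separate and merged channels, along with the acquisition settings and incubation conditions. She can describe the construct as delivering soluble GFP to the stroma and pass it on to the rest of the lab as planned.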